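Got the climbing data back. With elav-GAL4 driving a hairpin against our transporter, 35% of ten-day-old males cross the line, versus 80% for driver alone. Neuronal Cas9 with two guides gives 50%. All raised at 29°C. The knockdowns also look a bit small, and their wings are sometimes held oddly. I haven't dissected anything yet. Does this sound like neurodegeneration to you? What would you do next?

It could be, but my first bet is a developmental or functional defect. elav-GAL4 is active from the embryo onward, and small flies with odd wings suggest trouble before adulthood. The milder Cas9 effect fits mosaic editing, but many things make flies climb badly, so the two methods could agree through separate artifacts. To call it degeneration, you need progressive decline with tissue loss.

I'd start with a climbing time course at days 2, 10, 20 and 30, using about ten vials of ten males per genotype, tested at the same hour and at least a day after CO2. Include hairpin alone and Cas9 with control guides, since 29°C speeds ageing and Cas9 can be toxic itself. Poor climbing from day 2 points to development or function, while a normal start and a widening gap make degeneration more plausible.

Check the hairpin's origin too. Some VDRC KK lines carry an insertion at 40D that misexpresses tiptop and causes wing expansion defects with elav-GAL4. If yours is KK, cross the 40D-UAS control to your driver. Either way, see whether the Cas9 flies or a second hairpin share the size and wing phenotypes. Before claiming that the transporter is required, rescue with an RNAi-resistant cDNA or test a germline null at 29°C. If nulls climb normally, repeat the knockdown in them. A persisting defect indicates an artifact, while protection suggests compensation.

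Set up the most informative cross now, adding tub-GAL80ts. Raise the flies at 18°C and shift them to 29°C a few days after eclosion, with controls treated identically. If climbing still falls, the defect arises in adult neurons. If it stays normal despite good knockdown by head qPCR, pursue development, starting with larval crawling and neuromuscular junctions.

Fix heads from the youngest and oldest groups as you go, about ten per genotype and age. Score vacuoles blind in paraffin sections or whole brains stained with phalloidin and DAPI. Vacuoles accumulating faster than in controls, ideally with falling counts of labelled neurons, would justify the word neurodegeneration. If the brains stay intact, look at adult motor terminals and synaptic function, and try OK371-GAL4 to test glutamatergic neurons, including the motor neurons that control wing posture.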